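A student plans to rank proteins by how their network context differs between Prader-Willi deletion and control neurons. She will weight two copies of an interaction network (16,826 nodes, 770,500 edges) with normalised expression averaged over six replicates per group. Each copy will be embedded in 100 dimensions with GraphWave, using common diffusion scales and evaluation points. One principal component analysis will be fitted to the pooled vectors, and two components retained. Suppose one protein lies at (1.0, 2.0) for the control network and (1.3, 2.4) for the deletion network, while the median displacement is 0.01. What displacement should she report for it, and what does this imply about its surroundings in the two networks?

The coordinate differences are 0.3 and 0.4, so the Euclidean displacement is the square root of 0.09 plus 0.16, which is 0.5. Its meaning depends first on whether the two points share a coordinate system. Many embedding methods produce arbitrarily rotated spaces on separate runs, which would make the subtraction meaningless. GraphWave instead computes deterministic summaries of heat diffusion around each node. With common scales and evaluation points, its coordinates mean the same thing in both networks, and the single pooled PCA preserves that correspondence. No further alignment is needed.

A second concern is the reduction from 100 dimensions to two. An orthogonal projection can shorten a distance but cannot lengthen it, so the separation in the space supplied to the PCA is at least 0.5. Other proteins may have changed along discarded directions, which could alter this protein's rank, but the projection cannot have created its displacement.

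Finally, the group averages contain sampling noise, and sparsely connected or weakly expressed proteins may move more readily than the median protein. The comparison with the median is therefore descriptive and is not a significance test. This matters when attributing the change to the deletion, but it does not affect the finding that the two weighted networks, as constructed, differ around this protein.

She should report a displacement of 0.5 in the shared two-component space, 50 times the median. It implies that the protein's weighted surroundings, as measured by diffusion, differ far more between the networks than those of a typical protein do in that projection. Because the topology is identical, the difference comes from expression-derived weights on its own or nearby edges, and does not indicate gained or lost partners. It makes the protein a reasonable follow-up candidate, without showing that its own expression or function has changed.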